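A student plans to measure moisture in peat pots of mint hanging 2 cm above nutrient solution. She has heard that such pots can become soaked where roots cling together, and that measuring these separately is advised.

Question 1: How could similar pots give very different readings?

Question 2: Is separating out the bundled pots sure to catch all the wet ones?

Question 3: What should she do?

Answer 1: Readings come from pots of differing ages and root connections. With chrysanthemums, peat can hold below 30% water by volume just after transplanting and above 70% where bundles span the gap, probably by wicking.

Answer 2: No. It is her best bet, but pots with separate roots may also be wet, and the pattern needs checking in mint.

Answer 3: She should view the roots undisturbed and distinguish no contact, separate roots and wet bundles. She should then measure all three groups and report each one's frequency, moisture and time since transplanting.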